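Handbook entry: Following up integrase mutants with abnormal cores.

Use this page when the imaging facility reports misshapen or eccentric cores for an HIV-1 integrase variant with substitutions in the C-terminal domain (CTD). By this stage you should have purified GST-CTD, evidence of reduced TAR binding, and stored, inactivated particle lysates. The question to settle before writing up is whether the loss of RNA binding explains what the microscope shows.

Always measure INI1/SMARCB1 binding as well. Its Rpt1 domain depends on the same CTD residues as TAR, and K264A/K266A and R269A/K273A each compromise both partners to a similar degree.

1. Complete the folding, oligomerisation, catalysis and LEDGF controls. They detect general damage but miss this overlap. W235E, for example, binds LEDGF while losing nearly all INI1 binding.

2. Prepare His-SUMO-INI1 residues 183–304. Avoid 183–265, which contains Rpt1 but binds poorly.

3. Run matched Alpha assays of GST-CTD against this fragment and biotinylated TAR. Titrate wild type first and work below saturation so that losses show. Keep NaCl near 100 mM, because 500 mM weakens RNA binding while sparing INI1 binding.

4. Compute (mutant − background)/(wild type − background) for each partner to put them on one scale. Include W235F, which keeps both interactions, and W235E, which loses both.

5. Compete each partner against the other on wild-type CTD and fit four-parameter curves to check the overlap. Expect similar IC50 values and little effect from an unrelated stem-loop. These values depend on the assay and are not affinities.

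6. Verify by pull-down or co-immunoprecipitation with full-length integrase. This matters especially for K264A/K266A, whose INI1 defect rests on isolated-domain evidence. Then blot equal amounts of particles for INI1 to check incorporation, which W235E and R228A abolish.

7. Write "RNA-selective" only when RNA binding falls and INI1 binding remains near wild type, judged against replicates and W235F. Expect both double mutants to fail. Substitutions elsewhere need their own tests.

8. If both interactions fall, report only that the shared surface matters for core formation. Naming RNA requires a separating mutant or independent evidence. Depleting INI1 will not decide it, because particle production suffers, and other partners remain possible, since W235E also weakens SAP18 binding.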